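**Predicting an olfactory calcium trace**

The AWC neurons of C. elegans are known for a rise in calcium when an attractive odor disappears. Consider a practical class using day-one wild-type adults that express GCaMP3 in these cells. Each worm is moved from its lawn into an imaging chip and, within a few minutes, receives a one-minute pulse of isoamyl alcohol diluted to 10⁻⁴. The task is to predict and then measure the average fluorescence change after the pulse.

The best prediction is a nearly flat line. The familiar rise depends on prior food deprivation, so drawing a smaller version of it for freshly fed animals overestimates the signal by essentially its entire height. The mechanism is unsettled, and laboratories do not all agree, so confirm the effect with your own strain.

To obtain the rise, first transfer worms to a plate without bacteria. Determine the necessary wait using different animals at 0, 15, 30, 60 and 120 minutes, timed from leaving food to stimulation. Adopt the shortest interval that works reliably and match it across groups. Include odor-free recordings, since prolonged starvation can increase spontaneous activity.

Image ten or more worms per condition and compute ΔF/F₀ = (F − F₀)/F₀, where F₀ comes from a fixed baseline window. Display individual peaks with the mean, and judge them against buffer-only switches, because noise alone yields positive maxima.

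When fed worms give flat traces, run starved wild type in that session. A response verifies both indicator and delivery. Stronger odor is unlikely to help.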